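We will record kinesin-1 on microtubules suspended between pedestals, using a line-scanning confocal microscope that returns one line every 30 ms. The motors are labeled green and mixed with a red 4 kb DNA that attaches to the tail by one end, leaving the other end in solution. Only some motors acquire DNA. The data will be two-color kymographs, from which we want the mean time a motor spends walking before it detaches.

A kymograph trace ends when the motor escapes the microtubule, which need not be its first detachment. Long DNA slows that escape and probably allows extra rebinding. Diffusing a distance x takes about x²/(2D), where D is the diffusion coefficient. For tens of nanometers this is under a millisecond, so our scans will merge such runs, however small the drag.

We will therefore score red-green traces separately from green-only traces, because pooling would blur the difference. Both groups will be fitted with the same minimum duration, and we will bootstrap the ratio of their means. The green-only mean will be our estimate for the motor itself.

We will plan for a ratio near 1.5 and set scan times and span lengths to accommodate a doubling. That figure is tentative, and rebinding is an inferred explanation. Assuming brief gaps and unchanged intrinsic detachment, the fraction of escapes converted to rebinding is p = 1 − τ_bare/τ_cargo.

We will confirm that velocities match and that DNA alone does not bind. Shorter DNA should reduce the ratio if rebinding is responsible.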